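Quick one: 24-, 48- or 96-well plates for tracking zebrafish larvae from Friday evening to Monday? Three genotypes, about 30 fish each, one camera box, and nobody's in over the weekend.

Use a 96-well plate, ideally the kind with square, flat-bottomed wells holding about 650 µl. It is the only option that fits all 90 fish under one camera in one run, and it is standard for larval sleep and activity. Put one larva in each well, intermix the genotypes so that none is concentrated at the edges, and load all 96, since you may lose some wells to bubbles.

Your main risk is evaporation, which concentrates salts over roughly 60 hours with no top-up, so seal the plate. Fill the wells to about the rim, dry the rims, and press clear optical qPCR film down around every well. Oxygen may seem a concern, but larvae tolerate sealing from 4 to 7 dpf. Pilot it first for older larvae or smaller wells, and avoid ordinary round wells, which hold only about 300 µl. Trapped bubbles confuse tracking, so note and exclude those wells. A practice plate will show how many to expect. A clear lid with a humidified chamber is the fallback, provided the lid doesn't fog once it is warm.

Start at 4 dpf if you can, so that you finish at 7 dpf, before lack of food becomes a serious issue, and check that your animal approval covers those ages. Choose larvae with inflated swim bladders, hold them at 28 to 28.5 °C, and match the light cycle to their rearing schedule, usually 14:10. Treat Friday night as acclimation, which leaves two full days and nights to analyse.

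A 48-well plate is better for older larvae or if you can't control evaporation, but it means two weekends with 16 fish per genotype in each. Choose 24 wells only if you need room for measures such as turning or wall preference. In either case, include all three genotypes on every plate.

Before leaving, set detection thresholds with the film on, watch ten minutes of tracking, confirm that fish are detected with the lights off, fill any bath reservoir, check disk space, and disable computer sleep and automatic updates. On Monday, exclude any wells with new bubbles, leaks or unhealthy fish before you look at the results.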